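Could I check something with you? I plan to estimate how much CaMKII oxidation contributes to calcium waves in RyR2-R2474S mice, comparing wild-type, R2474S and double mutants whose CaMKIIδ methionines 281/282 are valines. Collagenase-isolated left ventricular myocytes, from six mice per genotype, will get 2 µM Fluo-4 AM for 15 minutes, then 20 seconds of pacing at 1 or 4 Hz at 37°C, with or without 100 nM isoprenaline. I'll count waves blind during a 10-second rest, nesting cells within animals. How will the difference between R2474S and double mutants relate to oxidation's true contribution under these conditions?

The comparison depends on the valines removing oxidative activation while leaving the kinase otherwise intact. Methionines 281 and 282 lie in the regulatory domain near the autophosphorylation site, so it is fair to ask whether replacing them could itself promote waves and conceal protection. To do so, the substitution would have to raise kinase activity or calcium loading by an amount comparable to oxidation's effect. However, it is a conservative hydrophobic change, and this variant retains ordinary activation by calcium–calmodulin and autophosphorylation. Nothing in your setup suggests such a gain of function, so I would not expect appreciable masking.

Those remaining activation routes raise a second question. At 4 Hz with 100 nM isoprenaline, autophosphorylation and PKA-driven calcium loading could sustain waves without any CaMKII oxidation. A small genotype difference would then correctly show that oxidation adds little under that condition. It would mislead only if wave counts hit a ceiling, and counting events across four conditions gives you reasonable protection against that.

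Isolation and dye illumination can also add oxidative stress, so the cells may not match the redox state of an intact heart. Both genotypes receive the same treatment, though, and you are asking about these isolated cells. This limits extrapolation to the animal without undermining your comparison.

I would expect the R2474S minus double-mutant difference to approximate the true contribution of CaMKIIδ oxidation at these two residues, with no strong bias in either direction. Estimate it separately for each pacing and isoprenaline condition, using wild-type to show how much of the mutant's excess is removed. If the two mutant groups are similar, read that as a small contribution within your confidence interval. Oxidation of RyR2 itself or other targets remains outside this estimate.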